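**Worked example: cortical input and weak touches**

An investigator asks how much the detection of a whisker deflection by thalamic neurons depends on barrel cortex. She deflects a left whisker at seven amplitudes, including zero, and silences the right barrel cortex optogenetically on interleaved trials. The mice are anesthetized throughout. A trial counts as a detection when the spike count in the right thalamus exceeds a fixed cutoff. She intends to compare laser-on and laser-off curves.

An animal's detection report reflects both evidence and willingness to answer "yes". Unilateral silencing can lower that willingness contralaterally and raise it ipsilaterally, which calls for a bilateral condition. Findings vary between laboratories, so behavioral experimenters should check that the shifts cancel.

These mice, however, are anesthetized and make no choices. Any change in spiking is the very effect being sought. The planned comparison is therefore appropriate. Confirm cortical suppression, compute d′ = z(hit rate) − z(false-alarm rate) at each amplitude, and compare laser-on with laser-off.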